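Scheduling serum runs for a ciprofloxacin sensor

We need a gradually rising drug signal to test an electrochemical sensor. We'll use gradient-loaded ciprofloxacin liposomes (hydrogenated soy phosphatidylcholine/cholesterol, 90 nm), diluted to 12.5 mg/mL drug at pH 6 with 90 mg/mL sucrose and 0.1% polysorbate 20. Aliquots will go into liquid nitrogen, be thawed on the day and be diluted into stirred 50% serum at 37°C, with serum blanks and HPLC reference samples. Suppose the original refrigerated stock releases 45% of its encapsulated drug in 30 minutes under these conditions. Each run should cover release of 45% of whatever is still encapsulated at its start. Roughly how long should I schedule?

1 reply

The 30-minute figure carries over only if the thawed liposomes hold their drug in the same state as the refrigerated ones, so consider what happens between freezer and beaker.

Ice could rupture vesicles, but 90 mg/mL sucrose is a reasonable cryoprotectant, and your target is defined against whatever remains encapsulated. Modest leakage therefore gives an initial step in the signal without much changing the time needed. Polysorbate and serum can both loosen a bilayer, but serum is already part of your reference measurement, and the surfactant gets diluted at the start. Hydrogenated lipid with cholesterol should also survive the run itself at 37°C.

The interior is more troublesome. Gradient loading packs ciprofloxacin into the vesicles at a concentration far above the bulk value, where it can remain supersaturated. Freezing concentrates it further and offers a chance to nucleate crystals. With sucrose keeping the vesicles largely intact, you could well thaw liposomes containing drug nanocrystals, and these need not redissolve while the surrounding internal solution stays saturated.

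That would change the kinetics, because only dissolved drug crosses the membrane. If most of the load becomes solid, the concentration driving efflux falls, and crystals replenish it only as drug leaves. Release should then be slower and more nearly linear. Your stock corresponds to a first-order rate of about 2% per minute. If only a quarter to a third of the load stayed dissolved, with permeability unchanged, you would release roughly 0.5 to 0.7% per minute and reach 45% in about 70 to 90 minutes. That dissolved fraction is an assumption, but it shows how easily a half-hour slot could be overrun.

I would schedule two hours per run, expecting the target at around an hour and a half. I am fairly confident about the slowing, but the time could be off twofold. Let the first thawed aliquot run for up to four hours, and use its HPLC samples, separated into free and encapsulated drug, to trim the remaining slots.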